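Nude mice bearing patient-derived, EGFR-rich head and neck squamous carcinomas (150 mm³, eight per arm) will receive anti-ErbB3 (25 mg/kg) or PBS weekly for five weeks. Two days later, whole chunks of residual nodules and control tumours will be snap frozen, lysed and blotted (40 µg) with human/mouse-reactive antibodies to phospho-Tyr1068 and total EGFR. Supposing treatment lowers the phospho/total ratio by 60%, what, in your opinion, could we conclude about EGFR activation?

A carcinoma cell in a treated graft spends five weeks exposed to antibody. Because IgG generally persists for days, the cell should still be experiencing ErbB3 blockade two days after the last dose. Any brief response to the injection has passed, and its EGFR phosphorylation reflects its adjustment to sustained treatment.

At excision, the cell loses its blood supply. ATP begins to fall while phosphatases keep working, so Tyr1068 phosphorylation can change within minutes. Manufacturing a 60% difference would require treated tissue to be handled substantially differently from control tissue. Prompt freezing of similarly sized chunks, followed by cold lysis with phosphatase inhibitors, makes that unlikely and preserves approximately the state the cell had in the mouse.

During lysis, its receptors mix with those of neighbouring mouse cells, which the blotting antibodies also recognise. A residual nodule may be richer in stroma, so unphosphorylated mouse EGFR could dilute the ratio. However, stroma with little EGFR mainly weakens both bands together, which cancels. Even if mouse EGFR were entirely unphosphorylated and negligible in controls, it would have to supply 60% of the total EGFR in treated samples to explain the result. Assuming, roughly, that these EGFR-rich cells carry ten to fifty times more receptor per unit protein than stroma, the nodules would need to be about 94 to 99% stroma. A half-stromal nodule would lower the ratio by only about 2 to 9%. Near-complete replacement by scar would also reveal itself as a collapse of the total EGFR band.

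With a well-detected total band, the reasonable conclusion is that anti-ErbB3 treatment reduced EGFR activation in the remaining tumour, measured as roughly 60% less Tyr1068 phosphorylation per receptor. The blot does not distinguish direct loss of ErbB3–EGFR cooperation from slower changes in ligand supply or in which cells survive.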